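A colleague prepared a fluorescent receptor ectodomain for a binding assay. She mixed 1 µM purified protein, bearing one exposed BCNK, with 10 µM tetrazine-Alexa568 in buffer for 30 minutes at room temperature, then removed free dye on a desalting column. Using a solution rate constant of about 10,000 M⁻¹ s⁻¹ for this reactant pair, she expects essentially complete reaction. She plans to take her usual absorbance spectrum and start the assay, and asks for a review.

Her plan is sound. Calculated BCNK-tetrazine yields become unreliable on the surface of living cells, where a short burst can give way to a slow rise and leave only around a fifth of sites labeled under gentle conditions. Reports on that shortfall are mixed, so anyone staining cells should check it against an independent protein count.

This ectodomain, however, was purified and reacted in buffer. There is no cell surface involved, and solution kinetics are the appropriate model. With dye in tenfold excess, the expected fraction is approximately 1 − exp(−k[dye]t). The exponent's magnitude is 10,000 × 0.00001 × 1,800 = 180, so the available BCNK should be fully consumed. That would remain true if the protein reacted ten times more slowly.

She should take the spectrum as planned, subtract the dye's contribution at 280 nm, and divide dye concentration by protein concentration to record the degree of labeling. Then she can proceed with the binding assay. She needs no eGFP reference, and applying a fivefold live-cell correction would introduce a large error.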